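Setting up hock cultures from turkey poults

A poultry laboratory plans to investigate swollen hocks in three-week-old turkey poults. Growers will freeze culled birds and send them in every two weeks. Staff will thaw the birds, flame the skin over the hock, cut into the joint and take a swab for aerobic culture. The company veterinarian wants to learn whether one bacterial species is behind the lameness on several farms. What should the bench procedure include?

The main weakness to address is reliance on the flame. In frozen and thawed suckling piglets, skin that has only been flamed gives mixed flora on roughly two thirds of joint swabs. Disinfecting with alcohol before flaming brings this down by about half, most likely because it removes contaminants that a brief flame spares. Turkey skin is different and the gain may be too, so adopt the piglet procedure as a starting point and monitor it.

1. Pluck any feathers that cover the site.
2. Apply 70% alcohol to the skin over the hock. Keep the stock bottle and loose feathers clear of the burner.
3. Flame the skin for 2–4 seconds.
4. Incise with a sterile blade, using a fresh one for each joint.
5. Swab the synovial membrane, keeping the tip away from the outside of the leg.
6. Record exudate and thickening, and fix a piece of joint capsule for histology.
7. Score each culture as negative, pure or mixed, and grade the amount of growth.

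For each delivery, divide the number of mixed cultures by the number of joints swabbed. Some mixed plates are to be expected, as nearly a third remain so in piglets even after both treatments. If the proportion stays high, take a swab of the prepared skin just before cutting to find out whether bacteria are surviving there. Should those swabs be clean, try aspirating fluid from freshly euthanised birds next, bearing in mind that the benefit is unproven.

Do not name a common cause simply because the same species appears on every farm. In lame piglets, over half of the joints that look normal also yield bacteria, and an organism can be frequent in both normal-looking and diseased joints. Use alcohol and then flame on every hock, and give priority to species that repeatedly grow pure and in quantity from inflamed joints.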